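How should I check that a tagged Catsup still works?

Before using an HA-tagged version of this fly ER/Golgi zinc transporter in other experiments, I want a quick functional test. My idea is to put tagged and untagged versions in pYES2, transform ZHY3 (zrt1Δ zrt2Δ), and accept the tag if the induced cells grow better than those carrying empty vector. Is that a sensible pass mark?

That pass mark would reject even your untagged protein. Induced Catsup makes ZHY3 grow worse on ordinary medium, because it moves zinc out of organelles and leaves too much in the cytosol. This happens despite the host's poor zinc uptake. Improved growth on low zinc is the test for plasma membrane ZIPs.

Ask instead whether the cell-permeable chelator TPEN relieves the slowdown. Spot tenfold dilutions of tagged, untagged and empty-vector strains side by side on galactose/raffinose agar with no supplement, with 20 µM TPEN, and with 3 mM ZnCl₂. Add a dextrose plate for uninduced growth, and keep everything at 30 °C.

The comparison that matters most is each Catsup strain on TPEN against itself without TPEN. Merely catching up with the vector could mean that the vector strain was inhibited. Zinc should push the other way, hurting the Catsup strains more than the control.

Accept the tag if it shows both TPEN rescue and zinc sensitivity like the untagged protein, a pattern consistent with zinc transport into the cytosol.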